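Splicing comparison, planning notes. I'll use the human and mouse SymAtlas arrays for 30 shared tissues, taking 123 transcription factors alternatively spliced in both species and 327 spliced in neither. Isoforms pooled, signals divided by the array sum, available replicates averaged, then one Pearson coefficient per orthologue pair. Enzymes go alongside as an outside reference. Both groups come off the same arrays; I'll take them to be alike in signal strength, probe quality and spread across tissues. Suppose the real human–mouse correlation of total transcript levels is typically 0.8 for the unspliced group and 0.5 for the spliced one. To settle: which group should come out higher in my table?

Let's draw two bars, at 0.8 and 0.5, and ask what happens to them between tissue and table. Extraction, amplification, biotin labelling, hybridisation and scanning all add variation, and the two species contribute different donors and dissections. Could that noise masquerade as divergence? It certainly lowers correlations, so we couldn't read a low coefficient as pure evolutionary change. But with equal signal strength, probe quality and spread across tissues, both bars shrink by about the same factor. If that factor is roughly 0.7, we get 0.56 and 0.35. To erase the gap, the unspliced group would have to retain only five-eighths as much of its correlation as the spliced group, and nothing here suggests that.

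Next we ask what the priming and probes do besides report abundance. They favour the 3′ end, so pooling isoforms won't recover any that the probes miss. That could affect individual spliced genes, but with different probes in each species it would more likely lower their agreement, widening our gap.

Finally, dividing by the array sum removes brightness differences but also puts a shared denominator under every gene. A tissue dominated by a few abundant transcripts in both species could then add some artificial agreement. Both groups get the same denominator, though, and have similar spread, so we might narrow the gap a little without reversing it.

We should expect the 327 unspliced transcription factors to come out higher than the 123 spliced ones. Both typical coefficients will probably fall below their true values, with overlap between individual genes, and the enzymes' position won't affect that ordering.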